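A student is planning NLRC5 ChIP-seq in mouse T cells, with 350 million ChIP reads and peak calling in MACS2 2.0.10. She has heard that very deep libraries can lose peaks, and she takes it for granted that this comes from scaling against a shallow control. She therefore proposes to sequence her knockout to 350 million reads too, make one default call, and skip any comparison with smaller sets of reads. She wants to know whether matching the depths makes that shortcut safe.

Her ChIP library will still contain 350 million reads, however deeply the knockout is sequenced.

**1. Why does that matter if the depths match?**

Imbalance is only one possible explanation for the loss, which costs about half the peaks when the control is much shallower. Absolute depth, perhaps through saturation, is another, and in that case a deeper control might not help. Subsampling the ChIP against a shallow control reduces both, so its success does not tell her which is responsible. She cannot skip the comparison.

**2. What should she run?**

She should call five random subsets of 30 million reads and the full library, all with the same control and defaults (q = 0.05). She then compares coordinates to find peaks that recur in subsets but not in the full call.

**3. How does she choose the final list?**

She tests those peaks with a biological replicate or ChIP-qPCR against the knockout, because subsets share artifacts. If they are confirmed, she builds the list from the subsets. If no recurring peak is missing, she keeps the full call.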